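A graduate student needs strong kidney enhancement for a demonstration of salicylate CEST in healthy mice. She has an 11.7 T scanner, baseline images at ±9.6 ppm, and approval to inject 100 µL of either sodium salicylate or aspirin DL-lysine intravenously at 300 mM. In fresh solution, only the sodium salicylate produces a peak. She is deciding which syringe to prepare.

Which agent should she favor?

She should favor freshly dissolved aspirin DL-lysine, expecting faster enhancement and roughly triple the renal contrast.

Why do the solution spectra mislead?

They leave out metabolism and distribution. Esterases release salicylate from aspirin within minutes, so better delivery can apparently outweigh the need for activation.

How can she verify this, given the sparse evidence?

She should image mice with each agent for 60–70 minutes, calculate 1 − (signal saturated at +9.6 ppm)/(unsaturated signal), subtract baseline, and compare the peaks at 30–40 minutes.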